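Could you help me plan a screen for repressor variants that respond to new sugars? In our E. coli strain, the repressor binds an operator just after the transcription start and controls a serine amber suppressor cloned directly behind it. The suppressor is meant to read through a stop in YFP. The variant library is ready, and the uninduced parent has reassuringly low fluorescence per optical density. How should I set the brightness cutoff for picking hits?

First establish that the parent can light up. Its suppressor is transcribed with operator RNA attached in front, which can destroy activity despite RNase P. Even excellent variants would then look dark.

Put a hammerhead ribozyme between operator and tRNA, with its 5′ arm complementary to the tRNA's initial bases. Allow no spacer, because cleavage must directly precede the first nucleotide. Native leaders are an untested substitute.

Rescue isn't assured for your promoter, so test the parent with and without ribozyme, with and without its usual inducer. Then set your cutoff between the working construct's off and on signals.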